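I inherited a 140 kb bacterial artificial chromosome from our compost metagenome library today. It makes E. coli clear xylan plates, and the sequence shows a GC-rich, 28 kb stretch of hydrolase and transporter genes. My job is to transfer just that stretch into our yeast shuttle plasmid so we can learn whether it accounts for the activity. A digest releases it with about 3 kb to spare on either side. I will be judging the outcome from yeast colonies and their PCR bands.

Colonies in this sort of experiment arise mainly in two ways. Yeast either recombines the opened vector with the target or simply joins the vector's ends. Both circles carry the selectable marker, so ordinary selection would probably hand me mostly empties, whether the donor is a chromosome or a library clone.

Cutting between an ADH1 promoter and URA3 deals with that: rejoining restores expression, and 5-fluoroorotic acid (5-FOA) kills the cell. But homology placed in that gap must total under about 130 bp, and 50 bp hooks may capture nothing.

The size restriction belongs only to the gap. I can put 1 kb arms outside the entire cassette and still cut inside it. Yeast can use homology set back from the ends, and doing so discards URA3. My map will therefore read left arm, promoter, cut site, URA3, right arm.

First I will mark boundaries that leave the outer genes their whole upstream regions, or a lost promoter could masquerade as a negative result. Next I will amplify a kilobase at each boundary, both within the released fragment, keeping their native order and direction.

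The cassette needs only a short linker, so any stuffer comes out by overlap PCR. PmeI will do as the cut site if the arms and backbone lack it. I will delete any old cassette from our shuttle plasmid and join everything by overlap assembly.

After linearizing, I will transform ura3 spheroplasts with 0.1–0.2 µg vector. The genomic recipe takes 2–4 µg digested donor, although my purified clone is far richer in target. Plates must select the backbone marker and contain 1 mg/ml 5-FOA.

Each candidate gets left, middle and right PCRs, followed by plasmid recovery and a diagnostic digest. This layout has had little testing, so I will also plate yeast carrying uncut vector to confirm that 5-FOA kills them.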